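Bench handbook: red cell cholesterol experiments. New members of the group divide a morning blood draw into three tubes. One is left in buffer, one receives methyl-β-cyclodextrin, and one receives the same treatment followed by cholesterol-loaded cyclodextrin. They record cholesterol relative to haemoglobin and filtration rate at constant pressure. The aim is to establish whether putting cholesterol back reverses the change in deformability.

1. Reserve live cells from every tube for same-day microscopy. A normal cholesterol reading can conceal missing rim domains in cells that still filter badly. Avoid cold storage, which also removes domains.
2. Clear the cholesterol probe mCherry-D4, in medium containing 1 mg/mL albumin, at 20,000 g for 10 minutes to remove aggregates. Filipin is no substitute because it distorts cells.
3. Apply 0.55 µM probe in suspension (25 minutes, 20 °C) and wash. Attach to poly-L-lysine for four minutes, renew the medium, spread for four, and image confocally. Consistency matters because temperature and spreading affect domains.
4. Above all, count rim and central domains separately on each face. Overall fluorescence and central domains can both be present without rim recovery.
5. Require content, counts and rim fraction (rim divided by total) to match the buffer tube. Set margins beforehand from untreated replicates, as no validated threshold exists.
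6. Report anything less as partial repletion, which leaves cholesterol's role open. Evidence is narrow and causation unproven, so test each new add-back condition this way.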